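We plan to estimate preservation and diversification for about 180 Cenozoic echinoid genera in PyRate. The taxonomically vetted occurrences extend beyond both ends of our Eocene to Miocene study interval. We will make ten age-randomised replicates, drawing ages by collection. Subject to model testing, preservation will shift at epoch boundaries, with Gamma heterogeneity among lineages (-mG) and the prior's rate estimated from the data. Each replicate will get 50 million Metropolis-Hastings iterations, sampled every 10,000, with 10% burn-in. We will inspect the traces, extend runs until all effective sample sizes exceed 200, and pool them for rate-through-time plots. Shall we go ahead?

Our main worry is that the rock record could pass for biology, since a poorly sampled stretch can make genera seem to die early or originate late. Letting preservation shift by epoch should absorb much of that, although it also forces any change in sampling onto the boundaries, where we might expect real turnover. Variation within an epoch could still leak into the rates. But preservation and lineage durations are estimated jointly, and we are testing the preservation model first, so this seems an ordinary limit on resolution.

Could the randomisation manufacture anything? Drawing each occurrence separately would spread fossils from one bed over millions of years and stretch ranges, but drawing by collection keeps them together. Cutting the data at our study limits would pile up false originations and extinctions there, yet our occurrences run past both ends. Synonyms could create spurious short-lived genera, which the vetting should largely have removed.

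The Gamma term allows for the difference between robust or burrowing echinoids and fragile regular forms. It also lets rarely found genera extend further beyond their fossils, which may soften a sharp pulse, but that uncertainty is real, and it costs only one parameter. The preservation prior could pull thinly sampled epochs towards an arbitrary value if we fixed its rate, and we are estimating it instead.

That leaves mixing, with about 360 origination and extinction times to explore. Each chain gives us 4,500 samples after burn-in, so effective sizes above 200 look attainable, and slow chains will be caught in the traces and extended. Pooling then widens the intervals to reflect dating uncertainty, as we want it to.

We can be fairly confident that the design already covers the likely failures, so we go ahead as planned.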